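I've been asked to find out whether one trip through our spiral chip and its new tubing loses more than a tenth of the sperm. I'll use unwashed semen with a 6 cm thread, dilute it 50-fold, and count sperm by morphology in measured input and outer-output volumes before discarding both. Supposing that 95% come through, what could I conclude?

This measures only the wanted component of a messy feed. A separator can deliver that component perfectly while delivering the contaminant too. With semen this viscous, I should expect just that: most leukocyte-sized particles exit with the sperm, probably pushed aside by gel, until a pass or two has conditioned the fluid.

Could it change my answer? It would have to move the sperm or corrupt their count. But the sperm stream stays put, and I won't mistake round leukocytes for cells with heads and tails. Nobody is asking about purity or using the product.

I'll do the single pass with ordinary replicate counts. A consistent 95% would mean that the setup meets the loss limit for this sample.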